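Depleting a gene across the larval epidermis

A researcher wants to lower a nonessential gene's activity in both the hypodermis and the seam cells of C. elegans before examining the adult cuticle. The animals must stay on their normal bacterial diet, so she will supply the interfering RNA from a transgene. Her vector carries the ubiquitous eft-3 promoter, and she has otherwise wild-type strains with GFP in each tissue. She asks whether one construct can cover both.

The usual approach is to express one hairpin and expect both tissues to be silenced. Its flaw appears when that expectation depends on spread. A hairpin confined to the hypodermis by dpy-7syn1 can leave seam GFP visibly intact despite normal systemic RNAi. The eft-3 promoter, however, is active in both tissues. Each makes its own double-stranded RNA, so the usual expectation is sound and one construct should serve.

1. Amplify a few hundred base pairs of exon from the target, choosing a stretch without BpiI or Esp3I sites so that it survives assembly.
2. Use a vector with one entry site for each enzyme and non-palindromic overhangs. A single Golden Gate reaction then inserts the product in both orientations.
3. Verify that the finished order is promoter, outron, sense fragment, intron spacer, antisense fragment and p10 3′UTR.
4. Build a matching GFP hairpin and introduce it into the reporter strains with a red co-marker to distinguish carriers.
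5. For each tissue, choose an exposure that does not saturate in siblings lacking the array. Photograph carriers of the same stage without changing it.
6. Grade each animal's fluorescence as absent, reduced or unchanged. Expect both reporters to fade, with differences between individuals. Extrachromosomal arrays are mosaic, so occasional cells may stay bright.
7. Introduce the hairpin against the gene of interest and compare the cuticles of carriers and non-carriers, noting any effects on growth or fertility.

Results on the reach of transgenic silencing are mixed across laboratories, so repeat the reporter check whenever the promoter, array dose or stage changes. Once both reporters respond, the researcher can proceed with her cuticle analysis. She should describe the experiment as a broad knockdown, since a ubiquitous driver cannot reveal which tissue is responsible for a phenotype.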